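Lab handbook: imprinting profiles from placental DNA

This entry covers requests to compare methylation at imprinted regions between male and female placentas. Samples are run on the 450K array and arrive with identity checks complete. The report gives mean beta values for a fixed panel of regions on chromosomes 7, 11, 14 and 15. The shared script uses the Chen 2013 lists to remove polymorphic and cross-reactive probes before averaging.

Every region on this panel is autosomal. The Chen polymorphic list's lack of sex chromosome entries matters when X or Y probes are analyzed, and none are here, so follow the standard procedure.

1. Apply detection and bead count filters to all samples together, because both sexes carry every target.
2. Run both exclusion lists unchanged, because they cover the panel's chromosomes.
3. Record list versions and the probes remaining in each region, so readers know what supports each mean.
4. Average those probes and compare the groups, since no additional X annotation is needed.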